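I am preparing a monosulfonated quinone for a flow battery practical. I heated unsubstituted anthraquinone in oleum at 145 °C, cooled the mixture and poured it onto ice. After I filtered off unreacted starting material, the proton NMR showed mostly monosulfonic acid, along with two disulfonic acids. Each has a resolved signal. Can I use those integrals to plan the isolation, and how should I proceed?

Yes, use the integrals and separate the mixture in the ordinary way. A crude ratio can mislead when the ring is strongly activated by hydroxyl groups. Emodin, for example, sheds its extra sulfonic acid groups within about three hours in acetonitrile/hexane at room temperature once out of oleum, leaving one monosulfonic acid. Your anthraquinone is unsubstituted, however, and its carbonyl groups deactivate the rings. Its sulfonic acids would need forcing conditions in hot aqueous acid to desulfonate, so standing at room temperature will not improve your mixture.

Acquire the spectrum with an adequate relaxation delay. Divide each resolved integral by the number of protons it represents, then divide by the sum of those values to obtain mole fractions. A weighed internal standard will give you the absolute amount available.

Salt out the monosulfonate with sodium chloride, collect it and recrystallize it from water. The disulfonates should stay largely in the liquors. Check the crystals by NMR, and use a shorter reaction or less sulfur trioxide next time if too much material is disulfonated.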